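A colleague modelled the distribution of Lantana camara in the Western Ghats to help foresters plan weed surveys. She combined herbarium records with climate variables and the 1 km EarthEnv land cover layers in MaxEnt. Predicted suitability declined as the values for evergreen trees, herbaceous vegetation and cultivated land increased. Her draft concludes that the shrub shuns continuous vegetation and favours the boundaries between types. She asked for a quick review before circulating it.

EarthEnv values come from merging several classified maps, so they reflect agreement as well as cover. Where the maps conflict, every class scores modestly, and a plant recorded there seems to shun them all. The boundary conclusion is therefore premature. She should map each pixel's highest score across all land classes, excluding open water, beside predicted suitability, and compare that maximum at presences and background points. If suitable sites have comparatively low maxima, she should report that land cover there is uncertain. Claiming edge habitat would take field data or independent, finer imagery.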